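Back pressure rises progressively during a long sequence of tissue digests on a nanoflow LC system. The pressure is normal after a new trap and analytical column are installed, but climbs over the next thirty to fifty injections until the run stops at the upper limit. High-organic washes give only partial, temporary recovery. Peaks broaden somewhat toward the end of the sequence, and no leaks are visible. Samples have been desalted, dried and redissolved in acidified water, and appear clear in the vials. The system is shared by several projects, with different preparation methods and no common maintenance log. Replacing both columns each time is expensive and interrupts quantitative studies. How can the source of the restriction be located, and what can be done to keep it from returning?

The best bet is fine particles or undigested material accumulating on the trap inlet. Clear samples can contain both, and organic washes won't remove particles.

Locate the restriction while pressure is high. At fixed flow and solvent composition, remove components one at a time from the emitter back toward the pump, depressurizing before each disconnection. Compare each pressure drop with that of a new part. A blocked trap implicates samples or injector debris, a blocked analytical column suggests fines or material passing through the trap, and high pressure with both removed points to tubing or a valve. Replace only the affected part.

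For particles, including escaped desalting resin, spin redissolved samples at 16,000 to 20,000 g for 10 minutes and transfer the upper liquid. Raise the needle off the vial bottom and add a low-volume inline filter. If that fails, suspect lipids, DNA or residual protein, and use SP3 or S-Trap preparation with nuclease treatment and thorough digestion. Keep loads around 0.5 to 1 microgram.

If pressure also climbs over a series of blank injections on a fresh trap, replace the solvents and inspect the rotor seal for wear.

Log pressure at the same point in every run alongside the project name, since steps will identify troublesome preparations. Changing the trap at about 20% above baseline should help spare the analytical column.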